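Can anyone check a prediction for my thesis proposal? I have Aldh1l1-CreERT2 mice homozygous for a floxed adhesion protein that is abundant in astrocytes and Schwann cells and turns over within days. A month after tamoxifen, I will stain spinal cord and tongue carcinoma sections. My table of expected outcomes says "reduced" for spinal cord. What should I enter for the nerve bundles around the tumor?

Enter "reduced, probably partially" for those nerves. The line's astrocyte reputation suggests "unchanged," but Aldh1l1 also colocalizes with the Schwann cell marker S100 in tumor-bearing tongue, and the driver can significantly lower a floxed protein in tongue nerves. A month should allow your protein to clear from recombined cells. Unrecombined cells and any axonal or vascular sources will still stain.

Do not promise a percentage, because support comes from immunostaining of a single protein and the efficiency is unknown. Propose these checks instead:

1. Co-stain your sections for Aldh1l1 and S100. If possible, score a Cre reporter in SOX10-positive nerve cells to demonstrate transgene activity.
2. Select bundles by S100, since selecting by your protein would miss the most depleted ones.
3. Compare background-corrected glial intensity with tamoxifen-treated Cre-negative littermates, treating each mouse as one observation.
4. If nothing changes, verify induction in brain and test nerve DNA for recombination.

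Also mention that any tumor phenotype could involve peripheral glia as well as astrocytes.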